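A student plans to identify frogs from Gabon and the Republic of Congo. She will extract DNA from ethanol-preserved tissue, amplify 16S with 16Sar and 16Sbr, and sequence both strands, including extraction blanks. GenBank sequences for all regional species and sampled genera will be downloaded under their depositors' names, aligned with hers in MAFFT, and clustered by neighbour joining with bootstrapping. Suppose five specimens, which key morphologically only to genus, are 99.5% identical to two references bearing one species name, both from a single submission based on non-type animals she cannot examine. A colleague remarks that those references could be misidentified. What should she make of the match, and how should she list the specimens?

Let's put sizes on the two links, from specimen to sequence and from sequence to name. These primers give roughly 550 bases, so 99.5% identity means about three differences. A rough 3% divergence, often used to flag candidate frog species, would mean sixteen or so. Close relatives can share mitochondrial sequences, but we very probably have the same lineage as the references. With clean blanks and agreeing strands, laboratory error is a minor concern.

Now we weigh the name. Two records from one submission amount to essentially one identification, and GenBank does not verify it. Her five specimens add no independent support for that name, nor does a high bootstrap value, since the tree would be identical if the label were wrong. To dismiss the colleague's point, we would need misidentification to be rare in this group. Yet Central African frogs include many unresolved species complexes, and her own animals key only to genus. The depositor may well have faced the same difficulty. We cannot calculate the odds, but this uncertainty greatly exceeds that from three bases.

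She should treat the match as good evidence of a shared mitochondrial lineage whose species name remains unverified. We would list the five as "Genus cf. species", with voucher numbers, reference accessions, the 99.5% identity and a note that the name rests on one submission of unexamined non-type material. They can count as one provisional taxon, but should not establish a range extension. Confirmation needs sequences from types or reliably identified type-locality animals, or diagnostic morphology or calls.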